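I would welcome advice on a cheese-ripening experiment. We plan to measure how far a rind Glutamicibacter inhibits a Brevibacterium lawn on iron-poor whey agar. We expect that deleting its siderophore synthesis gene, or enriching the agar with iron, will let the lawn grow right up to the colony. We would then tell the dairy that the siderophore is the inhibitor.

Purify the siderophore first and apply it at the colony's level on that whey agar, alone and adjoining the mutant, with iron-loaded and solvent controls. Attribute inhibition to iron capture if it reproduces the zone unaided and loading stops it.

Because iron represses siderophore synthesis, your two treatments test the same pathway. They are known to mislead about pyoverdine in Pseudomonas putida W15Oct28, which makes your organism worth checking. Pending that check, tell the dairy only that inhibition depends on the gene and iron scarcity.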